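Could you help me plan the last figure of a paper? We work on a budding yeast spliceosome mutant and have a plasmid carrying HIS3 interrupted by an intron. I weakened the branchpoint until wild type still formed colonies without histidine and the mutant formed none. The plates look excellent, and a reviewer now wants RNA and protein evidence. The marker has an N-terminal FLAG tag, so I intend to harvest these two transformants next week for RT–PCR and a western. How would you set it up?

Bring back your less weakened introns before you harvest. Colonies can form on less His3 than a western detects, so your final construct may splice very poorly even in wild type. Two nearly empty lanes would then understate the defect.

1. Put about four variants, from the intact intron to your weakest, into both strains.
2. Run plates, RT–PCR and westerns on all of them. Grow the cultures for extraction with histidine, selecting only for the plasmid.
3. Keep the weak variant for the growth panel.
4. For the molecular panels, take an intermediate variant that gives a solid wild-type band and a clearly reduced mutant band. It is fine if both strains grow without histidine on that one.
5. Measure spliced RNA by qPCR with an exon-junction primer, normalized to another transcript from the plasmid. Check the primer on plasmids with and without the intron.

Load the intact-intron samples on every gel to prove that detection works. Show the reviewer the whole series, so that it is clear how the growth and molecular panels connect.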